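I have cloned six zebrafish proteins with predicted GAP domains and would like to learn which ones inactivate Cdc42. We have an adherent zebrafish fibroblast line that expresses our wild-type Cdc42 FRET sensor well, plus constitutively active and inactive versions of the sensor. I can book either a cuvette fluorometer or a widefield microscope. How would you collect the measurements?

Most people would trypsinize the fibroblasts and fill a cuvette. However, trypsinization alone can drop the related TC10 sensor from nearly maximal activity to baseline, hiding any GAP effect. Your sensor may differ, so first measure attached and detached cells with identically handled mutants. For each preparation, calculate (R − R_inactive)/(R_active − R_inactive), where R is the background-corrected acceptor/donor ratio of sensor alone. Unless suspension leaves ample room for a decrease, image your candidates in attached cells, alongside a known GAP. If detachment brings the value near zero, save that preparation for finding GEFs.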